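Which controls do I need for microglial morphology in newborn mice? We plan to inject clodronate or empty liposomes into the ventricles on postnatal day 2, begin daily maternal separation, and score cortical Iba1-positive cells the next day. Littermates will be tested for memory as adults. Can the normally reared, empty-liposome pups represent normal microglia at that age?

Check that before relying on it. In Sprague-Dawley rats, empty liposomes given on day 2 reduce the share of unbranched microglia in frontal cortex within 24 hours, whereas day 10 injection leaves no detectable shape change. Whether mice respond likewise is an open question.

Inject saline or empty liposomes at both ages and collect brains a day later. For each pup, calculate 100 × unbranched cells / all microglia scored. Average branching misses the shift in rats. A gap between treatments means your vehicle is active, but does not tell you whether memory is affected.

For that, include saline-injected and uninjected mice, both separated and normally reared, in the adult cohort. If separation impairs memory clearly more after empty liposomes than after saline, deplete without liposomes.

Is that switch sure to fix things? No. Cold anesthesia or the injection itself might contribute, and a replacement could share those steps. Keep the uninjected groups whichever method you use, and require a deficit in them before blaming separation alone.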